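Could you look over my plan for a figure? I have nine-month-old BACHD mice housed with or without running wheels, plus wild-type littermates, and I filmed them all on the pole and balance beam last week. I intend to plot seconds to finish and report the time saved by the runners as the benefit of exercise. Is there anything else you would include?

Impaired mice can finish these tasks sooner than healthy ones. BACHD mice aged 2 to 12 months can do so despite rotarod deficits, as can young N171-82Q mice on the pole. For your model and age, exercise could therefore help by slowing them.

First compare your sedentary mutants with wild-types using a two-sided test, because the direction varies among labs. Then count slides, falls and foot slips, and plot them beside the times. Claim benefit if errors decline and times approach wild-type values. Saving seconds while slipping more is no evidence of better coordination.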